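A hasty reader sees T cells make almost no TNFα, a signalling protein, on meeting normal cells, and concludes that they recognise nothing there. Yet they may be discharging their killing granules, a response that probably needs less stimulation. A self-reactive receptor gets labelled tumour-specific.

Likewise, counting dead or severed egg-laying neurons in young worms expressing the Alzheimer's risk protein APOE4 suggests that little is wrong. The animals' failure to lay eggs instead tracks kinks in unbroken axons, which accumulate for unknown reasons. Both tests demand something beyond the event of interest.

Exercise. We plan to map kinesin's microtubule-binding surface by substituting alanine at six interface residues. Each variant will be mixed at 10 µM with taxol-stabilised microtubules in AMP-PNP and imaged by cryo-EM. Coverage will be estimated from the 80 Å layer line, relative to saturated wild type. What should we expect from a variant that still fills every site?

Solution. The score asks motors to be regularly positioned as well as present, and any additional demand lets true positives slip through. Binding corresponds to recognition or nerve damage, while the layer line corresponds to TNFα or a severed axon.

The answer therefore depends on rigidity. Intensity scales roughly as f² × exp(−4π²σ²/80²), where f is occupancy and σ is root-mean-square axial displacement in ångströms. A rigid variant should match wild type. One wandering by 15 Å gives a quarter of the intensity, mimicking half coverage, and its residue would wrongly be mapped as necessary for attachment.

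Because the line mixes order with occupancy, judge coverage in real space. Align and sum segments without selecting for decoration, then compare density outside the wall with bare and saturated controls. Read substantial density with a weak line as disordered binding, and confirm by co-sedimentation in the same buffer and nucleotide.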